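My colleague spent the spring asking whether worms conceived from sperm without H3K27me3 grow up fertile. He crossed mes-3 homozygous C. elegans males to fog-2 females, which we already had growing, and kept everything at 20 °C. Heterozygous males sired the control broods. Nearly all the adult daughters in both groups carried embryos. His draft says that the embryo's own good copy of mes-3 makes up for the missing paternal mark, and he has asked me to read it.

The draft's explanation does not follow, because this cross may be unable to reveal the defect. The sterility reportedly requires mothers that are both heterozygous for mes-3 and homozygous for temperature-sensitive fem-2, and his females were neither. With those mothers, expect unmarked sperm to leave about nine in ten homozygous offspring sterile, along with most heterozygotes. A good zygotic copy protects only modestly, so maternal background and temperature are the first things to question.

I would ask him to repeat the work as follows.

1. Build mes-3(bn35)/hT2-GFP; fem-2(b245ts), keep it at 15 °C, and draw both parents from it.
2. Move L4 hermaphrodites to 24 °C a generation before the cross. Use their GFP-positive, feminized daughters as mothers, after confirming that they produce no self-progeny.
3. Grow the fathers at 15 °C. GFP-negative sons of heterozygous mothers supply unmarked sperm, and their GFP-positive brothers supply control sperm. One homozygous generation is enough.
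4. Mate and rear at 15 °C, without assuming that warmth would sharpen the effect.
5. Score adult hermaphrodites for sterility in at least three independent experiments. Compare the two sperm types within homozygous offspring and again within heterozygous offspring.

His original cross should run beside this one. Once the new cross gives high sterility with unmarked sperm and low sterility in controls, he can change the feminizing mutation and the rearing temperature one at a time, keeping the mothers' temperature history fixed.

That comparison is worth making, since the background requirement was reported without comparative data and has no known mechanism. For now, fog-2 is unvalidated, and 15 °C is simply the condition known to work. His draft can say that daughters of fog-2 mothers with wild-type mes-3 were fertile at 20 °C. Any positive result will need the same kind of qualification.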